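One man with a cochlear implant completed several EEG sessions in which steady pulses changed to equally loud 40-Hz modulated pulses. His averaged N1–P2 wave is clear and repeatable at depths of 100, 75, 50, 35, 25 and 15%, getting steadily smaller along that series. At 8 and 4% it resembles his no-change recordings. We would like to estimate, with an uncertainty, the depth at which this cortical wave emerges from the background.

Each average consists of a depth-dependent response plus noise that falls as 1/√N over N trials. A growth curve is therefore constrained only when several depths rise above that noise.

Implant users often fail this condition, because their change response vanishes below full depth despite continued encoding. One then needs the 40-Hz steady-state response, verified by its delay. This man has six graded responses, with shallower measurements bracketing their disappearance, so the ordinary fit is appropriate.

Measure N1–P2 identically at every depth d. Because noise alone produces peaks, set a criterion c at the 95th percentile of amplitudes from resampled no-change averages with the same N. Over the approximately straight, rising portion of his data, fit

a(d) = α + β·ln d.

Setting a(d) = c gives

threshold = exp[(c − α)/β].

Inspect the residuals and check that the crossing is compatible with the observed bracket of 8–15%. Resample trials and repeat the whole calculation for a 95% interval. Report this as his change-response threshold, since a perceptual threshold would require a listening test.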